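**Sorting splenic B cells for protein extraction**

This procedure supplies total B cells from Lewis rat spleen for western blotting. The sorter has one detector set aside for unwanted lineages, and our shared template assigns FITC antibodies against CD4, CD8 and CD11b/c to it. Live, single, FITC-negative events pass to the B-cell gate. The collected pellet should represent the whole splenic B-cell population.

1. Take CD4 out of the FITC mixture and put CD3 in. In rats, unlike mice, most marginal zone (MZ) B cells display CD4, and nearly half are about as bright as helper T cells. The shared template could discard half or more of them while passing follicular cells.
2. Try each remaining dump antibody on unsorted splenocytes, viewing MZ and follicular cells separately. Omit any that stains either subset, since dumped cells never appear in later plots.
3. Collect CD45RA-positive, dump-negative cells, because a positive B-cell marker excludes leftover contaminants.
4. Track MZ cells as the HIS57-bright part of that gate. CD1d alone is unsuitable, as macrophages and dendritic cells are equally bright.
5. Divide the number of cells collected by the number loaded for each subset. A much lower fraction for MZ than for follicular cells reveals a loss that a purity check would miss.

The size of the loss is predicted from staining. To estimate it locally, put CD4 on a spare detector and see how many MZ cells a CD4-negative gate would reject.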